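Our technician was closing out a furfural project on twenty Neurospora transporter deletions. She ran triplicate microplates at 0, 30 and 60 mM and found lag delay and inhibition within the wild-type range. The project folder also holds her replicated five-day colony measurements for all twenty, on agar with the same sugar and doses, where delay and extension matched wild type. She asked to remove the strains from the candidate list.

She can remove them. Negative microplate results are a poor reason to abandon a filamentous fungal mutant when they are the only evidence. Some deletions reveal their furfural sensitivity as colonies spreading on agar while their early absorbance curves look ordinary, and a screen that follows up only liquid hits would never find them.

Here, every strain already has colony measurements. They include a strong dose, use the same carbon source, and run long enough to see extension after the initial stall. Delay and growth were also scored separately in each format. There is therefore no untested agar phenotype for the absorbance readings to conceal, and another round of plates would repeat finished work.

The ordinary reading of her results stands. She should record the twenty deletions as showing no detectable furfural sensitivity under these conditions, noting the doses, the sugar and the wild-type variation that set her cutoffs. She can then take them off the list and turn to other candidates.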